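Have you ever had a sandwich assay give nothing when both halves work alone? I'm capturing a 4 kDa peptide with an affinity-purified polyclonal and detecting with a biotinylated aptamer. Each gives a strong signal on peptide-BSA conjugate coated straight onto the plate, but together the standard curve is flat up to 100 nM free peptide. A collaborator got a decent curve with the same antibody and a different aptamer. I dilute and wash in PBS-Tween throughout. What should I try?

My best bet is that the antibody covers your aptamer's site. A 4 kDa peptide has little room for two binders, and your collaborator's aptamer may recognise a part that stays exposed. The simplest fix is to borrow theirs.

The next possibility is that your aptamer needs the conjugate, because it recognises the linker or BSA, or relies on densely presented peptide. Less likely, PBS-Tween weakens its fold enough to lose a sparse target. Refold, bind and wash in its selection buffer, including any magnesium, typically 1 to 5 mM.

You can separate these on one conjugate-coated plate, with BSA-only controls and both buffers. Preincubate some wells with antibody at about 1 to 50 µg/mL, using normal IgG as a control, then add aptamer. Loss of signal points to overlap. For other wells, premix the aptamer with free peptide up to 10 µM. No competition suggests it needs the conjugate, provided that the same peptide stock competes for the antibody. If it competes for neither, make fresh standards in low-binding tubes with 0.1% BSA.

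If the sites overlap and you must keep your aptamer, capture with an antibody against a distant end of the peptide. Reversing the sandwich is also worth one try, since the polyclonal may find an exposed epitope. Failing that, use a competitive assay, which needs only one binder.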